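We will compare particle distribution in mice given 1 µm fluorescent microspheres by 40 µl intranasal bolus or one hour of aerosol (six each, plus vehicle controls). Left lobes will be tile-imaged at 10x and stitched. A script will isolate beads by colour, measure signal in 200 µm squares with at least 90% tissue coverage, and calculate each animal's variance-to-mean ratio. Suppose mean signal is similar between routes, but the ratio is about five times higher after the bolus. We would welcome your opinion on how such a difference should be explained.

If your comparison turned out to be misleading despite clean vehicle controls, I would look first at the grid, because bead-free lungs cannot test how it handles a spatial pattern. Squares that overlap edges or large airway lumens could add false zeros, while large squares could average away small patches. However, your 90% coverage rule limits the variation in tissue area to about 10%, and both groups get the same grid. A 200 µm square spans only a few alveoli, so it should resolve patches on the scale of airway territories. These choices will affect the exact ratio, but are very unlikely to manufacture a fivefold difference.

I would next consider the statistic itself. For fluorescence, the variance-to-mean ratio scales with brightness, so a fivefold difference in gain or in dose could mimic your result. With the same beads, common imaging settings and similar mean signals, that explanation has little room. Your result implies roughly five times the variance, or a little over twice the coefficient of variation.

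I would explain the difference as truly patchier deposition after the bolus. Aspirated liquid splits unevenly at airway branches according to gravity, surface tension and the timing of breaths, loading some territories heavily and missing others. Aerosol arrives over roughly ten thousand breaths and follows ventilation, which spreads it much more evenly. The two routes thus deliver a similar average burden to the sampled tissue but very different local doses. Report the fivefold figure as applying at the 200 µm scale.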